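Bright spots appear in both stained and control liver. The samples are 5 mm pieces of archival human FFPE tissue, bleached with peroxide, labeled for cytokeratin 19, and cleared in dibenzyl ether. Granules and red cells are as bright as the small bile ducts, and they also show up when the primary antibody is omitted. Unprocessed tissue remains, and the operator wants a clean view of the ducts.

Most people would put the stained pieces in copper sulfate, but in cleared blocks this also dims labeling, perhaps permanently. Start again with unstained tissue and quench before adding antibodies. Bleach, wash, and soak for three hours, protected from light, in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Follow with PBS for one hour, another hour, and overnight. Suppression outlasts staining and clearing. Because success varies among labs, image pieces with and without pretreatment identically, alongside no-primary controls, and verify that ducts keep their brightness.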